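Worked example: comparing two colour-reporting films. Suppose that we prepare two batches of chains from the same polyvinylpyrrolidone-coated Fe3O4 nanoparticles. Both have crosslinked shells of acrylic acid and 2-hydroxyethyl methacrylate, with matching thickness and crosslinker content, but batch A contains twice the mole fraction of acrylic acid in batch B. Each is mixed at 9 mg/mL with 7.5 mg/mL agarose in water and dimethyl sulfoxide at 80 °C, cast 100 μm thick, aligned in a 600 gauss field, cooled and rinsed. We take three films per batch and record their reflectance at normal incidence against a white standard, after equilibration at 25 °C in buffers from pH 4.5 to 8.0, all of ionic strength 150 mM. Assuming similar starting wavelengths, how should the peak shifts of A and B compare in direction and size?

Both films should shift to longer wavelengths as the pH rises, and A should shift further than B, though not necessarily twice as far.

Each chain acts as a one-dimensional Bragg reflector. At normal incidence, with the chains aligned along the viewing direction, the peak wavelength is approximately 2nd, where n is the effective refractive index and d is the distance between neighbouring particle centres. Since n changes little, the peak mainly follows the swelling of the gel between the particles.

At pH 4.5, most acrylic acid groups are protonated and the shells are relatively compact. Raising the pH converts them to carboxylates, whose counterions draw in water and push the particles apart. Most of the shift should occur between roughly pH 5 and 7, levelling off towards pH 8 as ionisation nears completion.

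Batch A develops about twice as much fixed charge per amount of polymer. With matching shell thickness and crosslinker content, this greater osmotic drive works against similar elastic resistance, so A swells more. The salt reduces swelling in both batches, but it is the same throughout and does not reverse their order.

Could the agarose hold the chains so tightly that the difference disappears? It would have to be stiff enough to resist the swelling shells, but a 0.75% gel is soft and mostly water. It preserves alignment while letting the chains lengthen, and both batches meet the same modest resistance.

The size of the difference cannot be read directly from the compositions. Network resistance grows with stretching, neighbouring charges make further ionisation harder, and spacing is a length whereas water uptake is a volume. The three films per batch will establish the ratio, with A expected to give the larger red shift from pH 4.5 to 8.0.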